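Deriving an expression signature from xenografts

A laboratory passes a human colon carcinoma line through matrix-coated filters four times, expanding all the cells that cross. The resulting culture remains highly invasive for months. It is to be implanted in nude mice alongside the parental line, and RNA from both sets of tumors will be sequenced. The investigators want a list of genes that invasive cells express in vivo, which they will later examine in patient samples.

Such tumors arise through two successive selections. The filter enriches invasive cells but also passes parental-like ones, and the mouse then favors whichever grow best in tissue. A culture can stay invasive for months while its parental-like members produce nearly all the tumor mass. Sequencing would then compare parental-like tumors with parental tumors, so establish ancestry before deriving a signature.

1. Before implantation, compare both cultures by DNA-content flow cytometry and copy-number profiling to find a heritable marker. Sort distinct peaks and profile each, since bulk profiles blur mixtures. If nothing distinguishes them, consider barcoding characterized clones.

2. Measure each population's share of the actual inoculum. Its DNA index is its G1 peak position divided by that of diploid human lymphocytes. Near-tetraploid G1 cells can overlap parental G2/M cells, so exclude doublets and seek their own G2/M peak at twice the signal. Disregard shifts within the coefficient of variation, roughly 2–4%.

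3. Besides the RNA sample, keep unfixed tissue from every tumor, recurrence and accessible metastasis. Freeze some for DNA. Mince the remainder in 0.1 M citric acid with 0.5% Tween-20, filter through 50 µm mesh, and stain with DAPI.

4. Exclude mouse stroma, which peaks below human lymphocytes. Divide each population's count by the total human tumor nuclei, and compare this fraction with its share of the inoculum. This comparison decides which tumors can represent the selected cells.

5. Confirm ancestry with a second marker, such as an amplification unique to one population, because ploidy can change.

Assign the signature only to the populations recovered. If the selected cells have disappeared, purify them, retest invasion and implant them separately. Their loss shows only a disadvantage in that mixture and host. Evidence on how often this happens is thin, so each line needs its own check.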